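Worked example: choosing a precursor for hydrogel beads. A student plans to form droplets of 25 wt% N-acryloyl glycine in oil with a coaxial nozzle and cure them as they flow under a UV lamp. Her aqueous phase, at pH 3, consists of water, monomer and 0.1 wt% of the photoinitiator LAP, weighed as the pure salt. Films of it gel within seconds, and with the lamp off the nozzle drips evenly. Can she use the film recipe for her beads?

She can. A film recipe causes trouble at the nozzle when its initiator brings surfactant along. Water-dispersible TPO powder can be 95% surfactant, so even 0.1 wt% may lower interfacial tension enough to turn dripping into jetting. With that powder, one starts near 0.001 wt% and relies on concentrated monomer and about 20 minutes of UV.

Pure LAP contains no surfactant, and this solution already drips evenly and gels promptly. She should keep her loading, illuminate for at least ten times the film gel time, and make the routine checks of bead size and conversion.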